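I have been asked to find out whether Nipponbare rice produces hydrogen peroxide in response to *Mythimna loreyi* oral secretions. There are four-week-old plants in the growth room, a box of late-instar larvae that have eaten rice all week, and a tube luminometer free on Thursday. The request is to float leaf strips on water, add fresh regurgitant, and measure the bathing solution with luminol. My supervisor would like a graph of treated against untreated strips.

If I add the regurgitant as collected, I could get a flat graph from leaves that are responding. It suppresses luminol light even at 1:500, enough to hide the entire burst. Diluting further would weaken the elicitor too, and heating or filtering is unlikely to remove what seems to be a small molecule. I need to dialyze before Thursday.

I will reserve some crude material, spin the rest at 14,000 × g for 10 minutes at 4°C, and note its volume. It goes unheated into 3.5 kDa tubing overnight, against several large changes of cold water. I keep what stays inside and apply it to rested strips at 1:100, scaling up the addition for any swelling.

First I will confirm, without tissue, that 2 µM H2O2 adds about as much light in this preparation as in water. Then I will sample treated strips and water controls at zero, one, three and five hours, convert with standards, and subtract starting values. My caption must say "high-molecular-weight fraction", since small elicitors may escape the tubing.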